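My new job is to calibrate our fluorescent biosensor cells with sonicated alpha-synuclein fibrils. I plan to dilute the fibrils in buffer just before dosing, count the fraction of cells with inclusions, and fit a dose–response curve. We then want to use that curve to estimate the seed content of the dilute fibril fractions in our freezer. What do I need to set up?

Normally I would read everything against the fresh curve, but that assumes thawed seeds behave like unfrozen ones. In an RT-QuIC assay, unsonicated alpha-synuclein fibrils frozen in water seed sooner, especially when dilute, while those in cerebrospinal fluid show no evident change. For sonicated fibrils on cells, that gives me a reason to test.

I'll split a low and a high dose, freeze half of each once, and compare otherwise identically handled triplicates beside unseeded wells, repeating any difference beyond replicate scatter. Meanwhile, my calibrators will get the fractions' buffer and their freezing history.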